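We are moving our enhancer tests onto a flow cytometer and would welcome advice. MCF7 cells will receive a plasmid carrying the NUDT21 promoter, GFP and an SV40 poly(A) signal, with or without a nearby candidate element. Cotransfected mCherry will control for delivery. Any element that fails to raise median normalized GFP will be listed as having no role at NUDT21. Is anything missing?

Test each element with NUDT21's proximal polyadenylation site as well, removing SV40 entirely and including a matching enhancer-free control. With this promoter in MCF7 cells, an enhancer can boost a reporter ending in a weak proximal site while the SV40 version holds steady or dims. More efficient processing probably explains this, and switching to GFP gives no reason to expect protection. Divide the proximal fold change by the SV40 one. A ratio clearly above one reveals a hidden effect. List no element as inactive until you have also perturbed it endogenously and measured isoforms in resting and activated cells.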